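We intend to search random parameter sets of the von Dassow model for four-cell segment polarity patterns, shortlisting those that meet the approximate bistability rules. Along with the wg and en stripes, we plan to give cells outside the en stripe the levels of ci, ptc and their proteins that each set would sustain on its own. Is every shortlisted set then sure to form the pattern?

No. Expect about four in ten shortlisted sets to pattern, against fewer than one in ten if everything but the stripes begins at zero. Your plan is right, and it can be derived from what a screen records.

Each verdict comes from integrating dx/dt = f(x, p) from a starting state x(0), where p is the parameter set. Since the model can have several stable states, the verdict depends on both p and x(0). The bistability rules compare steady-state WG and CN levels with their thresholds, so they do not establish that a particular start leads to the pattern.

We must therefore choose x(0) deliberately. Embryos express ci and ptc before en, which suggests asking what their subnetwork does alone.

1. Put EN = HH = 0. Repression by EN and binding by HH drop out, leaving a closed system of five variables.
2. Solve d(ci)/dt = d(CI)/dt = d(CN)/dt = d(ptc)/dt = d(PTC)/dt = 0. The solution depends on p, so recalculate it for every set.
3. Assign it to all cells outside the en stripe, including wg cells. Inside the stripe, keep these five at zero.
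4. Put wg = 1 in one cell per repeat, and en = EN = 1 in its posterior neighbor.
5. With that wg pattern fixed, balance WG production, transport and decay to obtain the intracellular and extracellular pools. This appears to be a minor contribution.
6. Leave all remaining species at zero and integrate.

This construction finds about six times as many successful sets as the zero start. It may work by avoiding large early concentration swings, or by placing CN where en must stay off, but neither explanation is proven. The gain holds whichever is responsible, so go ahead with your start and simulate every shortlisted set before counting it as a success.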